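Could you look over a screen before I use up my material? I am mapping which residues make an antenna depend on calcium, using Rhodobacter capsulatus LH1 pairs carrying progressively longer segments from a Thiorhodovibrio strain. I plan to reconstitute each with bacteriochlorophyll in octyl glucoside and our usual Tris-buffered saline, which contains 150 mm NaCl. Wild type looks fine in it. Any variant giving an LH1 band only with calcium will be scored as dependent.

Change the buffer first, or your map may show which variants are salt-sensitive. Your ionic strength (I = ½Σcz², for molarity c and charge z) exceeds 0.15 M, and weak engineered pairs can stop assembling without calcium around 0.06 M. Wild type can hide this completely. Standard phosphate is no remedy, at about 0.12 M, and it precipitates calcium.

1. Aim near 0.02 M. Use 4.35 g Tris base and 2.21 g Tris hydrochloride per litre, with no salt or pH adjustment.
2. Combine each matched α and β pair with pigment. Lower the detergent through 0.9%, 0.75% and about 0.64%, following B820 formation.
3. Prepare portions with no addition, 5 mM CaCl₂, and 15 mM NaCl, which matches the calcium salt's ionic strength.
4. Cool to 4 °C and measure LH1 relative to free pigment.

Where calcium-free complex appears, record calcium's fold effect and the ionic strength. Elsewhere, write "not detected under these conditions." My salt figures have narrow support and may not transfer, so run increasing NaCl on your weakest assembling variant.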